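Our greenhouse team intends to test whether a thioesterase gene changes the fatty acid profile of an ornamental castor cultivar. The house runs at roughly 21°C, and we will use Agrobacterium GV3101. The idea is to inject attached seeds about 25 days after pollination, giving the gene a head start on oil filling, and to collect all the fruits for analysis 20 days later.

**Setting up seed injection in a new cultivar**

1. Check survival before committing the plants. In IN15 at 26°C with AGL1, nearly all seeds injected 20–30 days after pollination abort within 20 days. At about 40 days, half or slightly more are lost. Your cultivar, temperature and strain differ, so those ages are only a guide.
2. Tag flowers and open sample fruits to see their stage. Inject small batches at 30 and 40 days, keeping uninjected fruits to reveal problems with growing conditions.
3. Score abortion for a full 20 days, because seeds alive at five days may still die.
4. Divide the usable fruits required by the product of the survival and expression fractions. If these were 0.5 and 0.6, you would inject 40 to obtain twelve.
5. Schedule harvests 5, 10 and 20 days after injection, with expression checks and age-matched empty-vector controls. An early rise in a trace fatty acid can fade with glycinin-driven LfKCS, and a single harvest would not show whether your gene does likewise.
6. Run the main experiment at an age when enough seeds survive and oil is still being actively made.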